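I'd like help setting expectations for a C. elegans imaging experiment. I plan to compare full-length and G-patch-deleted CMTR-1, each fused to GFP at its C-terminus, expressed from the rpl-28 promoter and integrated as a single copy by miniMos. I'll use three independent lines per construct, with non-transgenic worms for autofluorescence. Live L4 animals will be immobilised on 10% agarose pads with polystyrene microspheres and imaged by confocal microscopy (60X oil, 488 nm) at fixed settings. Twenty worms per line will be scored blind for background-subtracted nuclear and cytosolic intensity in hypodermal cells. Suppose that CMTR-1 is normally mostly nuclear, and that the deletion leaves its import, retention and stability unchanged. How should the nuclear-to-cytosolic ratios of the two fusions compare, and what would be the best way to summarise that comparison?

A protein's steady-state distribution depends on its import, export, retention and turnover, and on your assumptions the deletion gives it no reason to shift. Both fusions are also far too large to equilibrate freely through nuclear pores.

Because miniMos inserts at random sites, brightness may vary between lines. Could that mimic a localisation difference? Expression level scales both compartments together and so largely cancels in the ratio, unless transport saturates, which is unlikely with a single copy. Three independent lines per construct will also reveal any odd insertion.

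For the summary, average the cells within each worm, take the log of each worm's ratio, and average those within each line. Plot all the worms with the six line means overlaid, and treat the lines as your replicates, giving three per construct.

You should see ratios well above one and essentially the same for both fusions. Report the deletion-to-full-length ratio of geometric means with its 95% confidence interval, which should lie around one and show how large a shift you can exclude.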